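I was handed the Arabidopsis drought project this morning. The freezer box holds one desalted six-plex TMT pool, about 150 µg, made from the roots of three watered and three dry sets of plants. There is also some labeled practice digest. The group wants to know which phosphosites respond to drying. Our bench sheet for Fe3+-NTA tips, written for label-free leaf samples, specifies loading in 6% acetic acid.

I cannot assume that sheet applies, because TMT makes phosphopeptides likelier to pass straight through. Switching to TiO2 would carry the same risk. I will load in aqueous 0.5% acetic acid, checking that the pH is close to 3.

The evidence comes from human digests, so I need my own recovery figure. I will enrich the practice material, then dry, desalt and mildly re-enrich its flow-through and washes. For each peptide, I will divide its first-eluate area by the sum from both eluates. That will be optimistic, since anything that never binds goes uncounted.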